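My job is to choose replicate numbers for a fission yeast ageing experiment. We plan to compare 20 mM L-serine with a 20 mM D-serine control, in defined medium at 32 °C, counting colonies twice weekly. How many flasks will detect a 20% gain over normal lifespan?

My only estimate of normal would come from heavily supplemented cells. If a reference shares the effect, the measurable gap shrinks. I remember that dextran, supposedly a passive tracer, gathers around the division spindle in worm embryos for unknown reasons, so dividing by it can erase a protein's real enrichment.

D-serine could be my dextran, and extra flasks would only sharpen an underestimate. In one budding yeast strain it extends lifespan at 10–30 mM, though not at 5 mM, despite being no nutritional substitute for the more effective L-serine. For fission yeast, that's only a suspicion.

I'll first run triplicates of untreated cells and both isomers at 5, 10 and 20 mM, checking D against untreated at each dose. Then I'll use the pilot's variance to size the experiment for L versus untreated.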